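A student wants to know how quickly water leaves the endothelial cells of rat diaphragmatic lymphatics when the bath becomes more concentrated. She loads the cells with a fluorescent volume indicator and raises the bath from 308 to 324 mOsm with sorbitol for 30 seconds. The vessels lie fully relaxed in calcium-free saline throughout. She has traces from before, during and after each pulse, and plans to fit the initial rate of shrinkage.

**When does sorbitol mislead in lymphatic experiments?**
It misleads when the readout is spontaneous contraction frequency. Within minutes it slows rat diaphragm vessels even at constant osmolarity, so its dose and its osmotic effect become confounded.

**Does that apply to her measurement?**
No. Her vessels are relaxed in calcium-free saline and have no rhythm to suppress. She is measuring water movement over seconds.

**How should she proceed?**
She should keep the sorbitol, confirm both solutions with an osmometer, normalize each trace to its pre-pulse value and fit the initial slope as planned.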